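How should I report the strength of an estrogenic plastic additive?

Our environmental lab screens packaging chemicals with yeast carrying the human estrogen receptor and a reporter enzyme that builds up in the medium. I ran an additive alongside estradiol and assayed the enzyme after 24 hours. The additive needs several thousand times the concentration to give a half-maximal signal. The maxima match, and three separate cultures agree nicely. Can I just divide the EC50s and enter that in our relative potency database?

Best answer: You can enter it as a 24-hour ratio, with an explicit warning that it could be very different at other times.

Your enzyme records the whole exposure. If one chemical acts more slowly, its EC50 may keep dropping after the other's has nearly stopped. A short incubation then flatters the fast chemical, and a long one flatters the slow chemical. Matching maxima and reproducible cultures cannot expose this, because every culture was stopped at the same hour.

Here is how to find out.

1. Repeat both complete titrations with an early and a late harvest, perhaps 8 and 24 hours if your strain gives enough signal. Match the inoculum, solvent and substrate development time. Extend the dilutions to allow for a 100-fold shift, and make sure the early curves show both plateaus.

2. At each harvest, calculate R = EC50(additive)/EC50(estradiol). For each chemical, calculate S = early EC50/late EC50. Between harvests, R is multiplied by S(estradiol)/S(additive).

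3. Take the logarithm of that factor in each independent experiment, and test whether the mean differs from zero. If it does, add harvests to see whether R levels off.

4. Follow an upstream event, such as receptor recruitment to the reporter promoter, over the first several hours. Give each chemical at its own EC80 so that the doses are equally effective, and note which harvest defined them.

5. If the shifts are similar, enter one ratio and the window you tested. Otherwise, enter each ratio with its time, and label none as the true potency.

Drift in an accumulating reporter can exceed tenfold, but evidence on its size is narrow and supplies no correction factor for yeast. Your pair may hardly move, which the second harvest will show. Also, a lag would not prove an unusual receptor mechanism, since a very dilute compound may simply bind or accumulate slowly.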